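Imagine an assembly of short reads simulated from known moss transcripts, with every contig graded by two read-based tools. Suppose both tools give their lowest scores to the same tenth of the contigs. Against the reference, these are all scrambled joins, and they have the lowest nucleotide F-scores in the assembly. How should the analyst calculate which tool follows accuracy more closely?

Each contig gets a score from the reads and an accuracy from the reference. Spearman correlation ranks both, multiplies their deviations from the mean rank, sums the products and rescales the sum.

Among n contigs, the mean rank is (n + 1)/2. The m lowest scorers average (m + 1)/2, a deviation of −(n − m)/2. If their mean accuracy rank deviates by d, the group's position contributes −md(n − m)/2 to the sum.

Accurate contigs in that group would raise d and shrink this contribution. Such contigs do occur in assemblies of simulated short reads, where the bottom group can reverse a comparison of scorers. That is the reason for normally reporting results with and without it.

Here the reference puts the same contigs last in accuracy. Thus d = −(n − m)/2, and the contribution is m(n − m)²/4, its largest possible value. Both tools have earned that credit, and removing the group would discard correct calls.

Use all the contigs, and compare the two Spearman correlations with a paired bootstrap interval for their difference.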